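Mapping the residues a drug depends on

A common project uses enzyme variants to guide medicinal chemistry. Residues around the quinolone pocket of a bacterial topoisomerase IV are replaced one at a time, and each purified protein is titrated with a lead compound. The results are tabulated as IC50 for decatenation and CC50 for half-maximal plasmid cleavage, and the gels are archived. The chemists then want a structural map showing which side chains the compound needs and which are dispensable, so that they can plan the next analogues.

Each colour on that map is a judgement about sensitivity, and the table cannot yet support it. Quinolones are poisons, which act by stabilising enzyme-DNA cleavage complexes. Removing an important side chain can nearly abolish that trapping while catalysis is still inhibited at the usual IC50. CC50 may even fall, because it marks the halfway point of the variant's own curve, however low that curve is. An essential residue would then be mapped as dispensable.

Establish the height of every curve before colouring the structure.

1. Confirm that the titrations reached saturation with matched enzyme and DNA concentrations. Check drug-free activity, since a weak preparation can imitate resistance.
2. Quantify linear plasmid for double-stranded breaks, or nicked plasmid if the compound induces single-stranded breaks. Use percentage of input DNA, and never scale a curve to its own maximum.
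3. Fit cleavage = baseline + A × c^h / (CC50^h + c^h), where c is drug concentration, h is the Hill slope and A is net maximal cleavage. Give each protein its own drug-free baseline.
4. Calculate A(variant)/A(wild type), with uncertainty from replicates. Distrust CC50 wherever A is small, because a nearly flat curve has a poorly defined midpoint.
5. Mark a substitution as tolerated only when both plateau and potency are preserved. Mark it as conferring biochemical resistance when the plateau is markedly lower or CC50 is markedly higher.

A plateau loss of roughly fivefold or more suggests a poor response, but there is no validated cutoff, so show smaller losses as partial. Where the midpoints look normal and the gels cannot be recovered, label the residue "potency retained, classification undetermined".

This approach rests on only a few bacterial variants and two drug classes. Before committing to synthesis, check the key assignments in otherwise identical cells, remembering that sensitive gyrase can mask resistance in topoisomerase IV.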